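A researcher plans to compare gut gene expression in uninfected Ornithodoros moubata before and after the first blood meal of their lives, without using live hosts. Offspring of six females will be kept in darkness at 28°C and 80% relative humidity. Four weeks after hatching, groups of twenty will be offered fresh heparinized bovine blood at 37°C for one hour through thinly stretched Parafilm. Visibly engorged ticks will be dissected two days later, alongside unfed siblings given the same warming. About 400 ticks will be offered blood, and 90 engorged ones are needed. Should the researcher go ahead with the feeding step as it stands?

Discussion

Start with the yield required. Obtaining 90 engorged ticks from 400 means that 22.5% must feed, or four to five in each group of twenty. The task is to see whether anything would push the response below that level.

The first issue is which stage will be on the membrane. Larvae of Ornithodoros moubata do not feed, so offering blood to fresh hatchlings would fail. However, they moult on their yolk reserves, and at 28°C this takes days. By four weeks after hatching, the animals should be first-stage nymphs with hardened cuticles and an appetite. Their first nymphal meal really is the first of their lives. Nor should the wait weaken them, since this species tolerates long starvation and 80% humidity limits water loss.

Next comes access to the blood. Hard ticks need to attach for days and often require elaborate membranes and host cues, but these soft ticks usually engorge within an hour and readily accept warm blood behind Parafilm. The nymphs have short mouthparts, which the thin stretching accommodates. Fresh heparinized bovine blood is a suitable diet, and one hour at 37°C allows little time for clotting or spoilage. Bovine red cells also settle slowly, so the meal should stay reasonably uniform.

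Finally, consider the two days before dissection. Fed ticks shed water as coxal fluid and shrink somewhat, but they remain dark, distended and easy to recognize. Digestion will be under way, while the next moult should still be several days off. Early preparation for that moult is part of the natural response to the meal, and the equally warmed siblings provide the appropriate unfed comparison at the same age.

None of these points threatens the target or the comparison. Feeding success will vary among groups and families, but it is very likely to exceed 22.5% overall, and even a response of one half would supply 200 ticks. The researcher should go ahead with the feeding step as it stands.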